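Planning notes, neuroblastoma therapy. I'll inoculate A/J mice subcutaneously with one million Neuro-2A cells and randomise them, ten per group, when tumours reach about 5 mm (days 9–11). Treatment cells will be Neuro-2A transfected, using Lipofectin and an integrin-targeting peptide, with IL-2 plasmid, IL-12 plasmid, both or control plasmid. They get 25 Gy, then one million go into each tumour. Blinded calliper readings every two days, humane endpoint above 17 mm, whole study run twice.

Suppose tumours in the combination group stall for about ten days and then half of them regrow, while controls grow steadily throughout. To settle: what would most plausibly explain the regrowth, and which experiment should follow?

Regrowth most plausibly reflects cytokine delivery fading before immunity has cleared the tumour, so repeat dosing should come next. Plasmid expression is transient, and the irradiated cells cannot replace themselves, so output should dwindle over roughly one to two weeks, matching the stall.

Could 25 Gy have spoiled the cytokine dose? It stops division by breaking chromosomes, but a plasmid is a tiny target, with roughly a few percent of copies even nicked, and protein synthesis continues. That would not explain late regrowth.

I'll compare one combination injection against three weekly injections, with matched control-plasmid injections, measuring intratumoural IL-2 and IL-12 in satellite mice. Longer tumour control with repeated dosing would support this explanation.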